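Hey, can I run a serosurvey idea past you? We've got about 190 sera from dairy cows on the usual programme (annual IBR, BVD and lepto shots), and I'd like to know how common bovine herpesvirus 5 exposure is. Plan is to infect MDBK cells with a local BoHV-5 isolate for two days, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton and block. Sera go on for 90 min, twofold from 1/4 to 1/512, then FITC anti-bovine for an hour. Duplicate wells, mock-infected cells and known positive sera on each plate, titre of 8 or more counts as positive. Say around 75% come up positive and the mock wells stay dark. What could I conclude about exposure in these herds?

The first thing I notice is the annual IBR shot. That vaccine contains bovine herpesvirus 1, a very close relative of BoHV-5, with roughly 80% amino acid identity overall and many shared epitopes on major proteins such as gB and gD. Fixed, permeabilised infected cells display a broad range of these antigens, so I would expect antibodies raised against BoHV-1 to stain them well.

Could that be large enough to explain 75%? The cross-reaction only has to remain visible at a 1/8 dilution, which is a low bar for cows boosted every year. Vaccination could account for every positive, and natural BoHV-1 infection would add to it. Raising the cutoff wouldn't rescue the assay, because strong BoHV-1 responses also give high cross-reactive titres.

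I also wonder about nonspecific staining with such concentrated serum, including antibodies against cell culture components in vaccines. The dark mock wells largely dismiss that. However, they contain no herpesvirus antigen, so they say nothing about cross-reactivity, and the known positive sera only show that the staining works.

So I could conclude that about 75% of the cows have antibodies reacting with BoHV-5, most likely largely from IBR vaccination. I couldn't estimate BoHV-5 exposure, which might be anywhere from absent to common. Before using all 190 sera, I would test some from vaccinated cattle known to be free of BoHV-5, expecting them to stain. For the survey itself, I would sample unvaccinated animals old enough to have lost maternal antibody and use a validated type-discriminating assay, since even parallel neutralisation tests against both viruses are often ambiguous. If the herds use only gE-deleted vaccine, gE serology could flag field infection, but would not reliably identify the virus. Type-specific PCR on nasal swabs or trigeminal ganglia from culled cows would give the clearest evidence that BoHV-5 is present.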